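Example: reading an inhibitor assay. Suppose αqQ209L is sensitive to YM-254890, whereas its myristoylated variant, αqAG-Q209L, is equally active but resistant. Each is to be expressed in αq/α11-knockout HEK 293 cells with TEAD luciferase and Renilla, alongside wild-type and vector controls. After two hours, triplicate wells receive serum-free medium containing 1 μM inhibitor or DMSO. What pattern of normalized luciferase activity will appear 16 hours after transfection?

If this experiment misled despite satisfactory controls, the hidden step could be the choice of host. Every well uses knockout cells, so no control would reveal resistance that depended on the absence of endogenous αq and α11. That background would, however, have to protect the myristoylated protein selectively while leaving αqQ209L sensitive in the same cells. YM-254890 binds αq directly, and both constructs use the same downstream pathway, so a general change in drug uptake or YAP regulation would affect both. Selective protection is unlikely, and the difference in sensitivity is given here. Parental cells would mainly add a small, drug-sensitive background.

Normalization is another possible weak point, because active αq can alter the promoter driving Renilla without affecting vector or wild-type wells. To erase the contrast, Renilla would have to fall about as much as firefly in inhibited αqQ209L wells. A modest distortion is more likely, and the raw counts would expose a large one. Luciferase made before treatment is also of little concern, since hardly any is expressed within two hours of transfection.

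At 16 hours, both mutants in DMSO should give similarly high normalized TEAD activity. The inhibitor should reduce αqQ209L strongly, towards baseline, while αqAG-Q209L should stay near its DMSO level. Vector and wild-type wells should remain low in serum-free medium, with at most a small inhibitor-sensitive component in the wild type.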